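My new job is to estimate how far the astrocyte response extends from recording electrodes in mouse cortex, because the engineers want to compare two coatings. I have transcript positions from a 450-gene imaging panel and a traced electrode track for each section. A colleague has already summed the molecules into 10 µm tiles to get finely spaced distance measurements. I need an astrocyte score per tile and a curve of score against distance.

The curve is only meaningful if my score represents an astrocyte program. I can obtain one through independent component analysis, but these tiles contain sparse scraps of cells. I could end up measuring Gfap alone and calling it the whole response. Getting the same answer on reruns wouldn't reassure me, since one abundant gene can be very stable.

So I'll return to the coordinates and tile at 10, 20, 30, 40, 60 and 90 µm. Tiles with at least five transcripts go through sctransform and FastICA, using all genes and about 100 components. After turning each component's most extreme weight positive and requiring kurtosis above 3, I'll z-score its loadings and count genes with |z| ≥ 3.

Plotting the fractions with one gene and with no more than three will show where signatures fall apart. I'll work safely above that width, probably near 40 µm, provided the gradient remains visible. Astrocytes can still be unmixed from their neighbors there. Once I see several astrocyte markers loading together, I'll plot that component against distance for each animal.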